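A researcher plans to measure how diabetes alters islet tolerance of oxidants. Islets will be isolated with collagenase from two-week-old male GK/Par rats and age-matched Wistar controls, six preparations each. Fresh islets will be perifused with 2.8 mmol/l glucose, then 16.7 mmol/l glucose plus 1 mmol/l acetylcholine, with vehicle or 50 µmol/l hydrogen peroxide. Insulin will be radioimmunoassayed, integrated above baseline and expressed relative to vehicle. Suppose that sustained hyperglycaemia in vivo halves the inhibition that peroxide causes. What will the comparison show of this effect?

The proposed effect requires islets to have experienced sustained hyperglycaemia. GK/Par rats develop this at around weaning, at roughly three to four weeks of age. At two weeks they already have a reduced beta-cell mass, but they are still prediabetic, with near-normal basal glucose. Neither group will therefore have had the relevant exposure, and brief perifusion with 16.7 mmol/l glucose cannot substitute for it.

Could genetic background produce a difference anyway? It could, because GK/Par rats differ from Wistars at many loci, and the pups also develop in diabetic mothers. Any difference at this age would reflect such inherited or developmental influences. To test the intended effect, the researcher should add diabetic adults and age-matched Wistars, confirm blood glucose, and keep the pups as a prediabetic baseline. Lowering glucose in some adult GK/Par rats would further separate hyperglycaemia from strain and age.

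As planned, the comparison will not show the halving. Peroxide should inhibit secretion similarly in both groups, apart from any strain differences, even though the protective effect of hyperglycaemia is real.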